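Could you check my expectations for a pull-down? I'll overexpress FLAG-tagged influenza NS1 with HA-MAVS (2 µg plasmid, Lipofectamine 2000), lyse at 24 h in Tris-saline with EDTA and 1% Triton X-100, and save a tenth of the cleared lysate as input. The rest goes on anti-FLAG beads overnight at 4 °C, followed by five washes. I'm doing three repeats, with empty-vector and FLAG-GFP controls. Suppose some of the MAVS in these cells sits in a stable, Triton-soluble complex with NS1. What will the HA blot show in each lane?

You should see HA-MAVS, at roughly 70–75 kDa, in every input lane and in the FLAG-NS1 pull-down, with little or none in the empty-vector and FLAG-GFP pull-downs, across all three repeats.

A stable, Triton-soluble complex should stay in the cleared lysate and survive five washes, while neither control gives MAVS anything specific to hold on to. The pull-down band needn't be stronger than the input, since only some MAVS is bound. Could overexpression be driving the association? That would bear on a later claim about infection, but you've supposed that the complex exists in these transfected cells, and the beads will capture it however it formed.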